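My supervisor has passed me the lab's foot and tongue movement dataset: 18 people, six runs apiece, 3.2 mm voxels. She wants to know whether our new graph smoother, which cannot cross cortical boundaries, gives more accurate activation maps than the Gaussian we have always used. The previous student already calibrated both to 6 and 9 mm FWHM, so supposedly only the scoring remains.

What did that calibration actually equalize? It fixed how far signal spreads. Cutting edges at this resolution leaves each cortical voxel few neighbors, so the graph smoother will pool less data over that distance. Any score that dislikes blur would flatter it.

My first job is therefore to measure the pooling. I'll generate a few hundred volumes of white noise with variance one, apply each person's resampling and smoother, and invert the variance across volumes to get the effective number of voxels, N. Each graph setting then gets a smaller Gaussian partner with the same median N over gray matter. Real noise is correlated, so I'll see whether the partners leave similar model residual variance.

I'll build references from three runs and test on the other three, keeping an unsmoothed baseline. Dice, correlation and absolute error all go on plots against N. Beating its partner would be evidence that the graph's boundaries help, and beating the baseline would show that smoothing was worthwhile. How much of such advantages comes from weaker smoothing is unsettled, so I won't promise either outcome.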